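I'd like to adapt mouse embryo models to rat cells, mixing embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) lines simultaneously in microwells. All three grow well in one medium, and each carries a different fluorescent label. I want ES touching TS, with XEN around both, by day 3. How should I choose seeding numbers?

Medium compatibility is the usual worry, but your lines already share one. I'd look instead at two cell types needing the same surface, since whatever fills a limited space excludes its rivals. On test strips, too much detector antibody can weaken the line, probably by hiding the target from the capture antibody. Generous XEN might similarly hide ES, making your TS line seem incompetent.

In mouse cells, XEN binds ES more tightly than TS does, so number matters: ten per well can enclose ES alone, while five let TS attach. Findings vary among labs, and rat cells need their own check. Fix ES at six and TS at fourteen, and try three, five and ten XEN. Image on days 1 and 3, and keep a dose that allows ES–TS contact before the coat closes over both.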